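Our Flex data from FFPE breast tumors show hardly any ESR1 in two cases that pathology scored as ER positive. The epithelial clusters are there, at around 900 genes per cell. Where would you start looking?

I'd start with sensitivity. At 900 genes per cell, ESR1 can drop out of most cells, especially from old or poorly fixed blocks. Sum the tumor epithelial counts for each case and compare ESR1 per million with your other ER positive cases at similar depth, alongside GATA3, FOXA1, XBP1, PGR, TFF1 and GREB1. If ER targets are present and other modestly expressed genes are also sparse, dropout is likely. Sequence more if saturation is low. If it's already high, check DV200 and try a better block, ideally above 30%.

Next, read the pathology reports. ER positive can mean just 1% of nuclei, and tumors scoring 1 to 10% often have very little ESR1 RNA. Also check whether the score came from an earlier biopsy, since sampling and intervening treatment can both change ER. Low ER targets with otherwise healthy counts would point this way.

Third, confirm that those epithelial clusters are the tumor, using an adjacent H&E and inferred copy number. Your curls may have contained mostly normal ducts or a different tumor region.

If ESR1 is low in every case, check its entries in the probe set and its per-probe counts in raw_probe_bc_matrix.h5, since a gene can read low when only one of its probes works well. The deciding test is ER immunostaining on the next section from the same block, with ESR1 RNAscope and a PPIB control if protein and Flex still disagree.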